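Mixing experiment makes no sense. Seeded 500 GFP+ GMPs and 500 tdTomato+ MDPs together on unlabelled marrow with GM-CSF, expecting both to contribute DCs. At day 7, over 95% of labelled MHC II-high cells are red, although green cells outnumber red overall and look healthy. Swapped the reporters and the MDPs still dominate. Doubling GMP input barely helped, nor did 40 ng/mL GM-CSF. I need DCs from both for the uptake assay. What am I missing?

You're probably harvesting too early for the GMPs. In GM-CSF, MDP-derived DCs peak by about day 7, whereas GMP-derived DCs peak after the second week, apparently because they pass through several intermediate stages. Your reporter swap rules out the label, and extra cells or cytokine won't shorten the delay.

Grow each progenitor separately, with 500 to 1,000 cells on 50,000 filler cells in 24- or 48-well plates, replacing half the GM-CSF medium every three to four days. Plan on days 16 to 21 for GMPs. The exact peak is uncertain and may depend on your medium, so count donor DCs in replicate wells on days 7, 14, 17 and 21, going by number rather than percentage.

GMPs also make neutrophils and macrophages, so stain for Ly6G, Ly6C, CD115, CD11c and MHC II, adding CD64 or MerTK and CD135 or CD26 if you can. Late GMP-derived DCs should be mostly CD32b-positive, but check that your Fc block doesn't mask it.

For the assay, start the GMPs 9 to 14 days before the MDPs. Collect by gentle pipetting, sort live, reporter-positive, CD11c-positive, MHC II-high cells and mix equal numbers. Rest the cells after sorting and include a 4°C uptake control, bearing in mind that mature DCs take up less antigen. Add an age-matched MDP culture too, since MDP-derived DCs come to resemble GMP-derived ones by day 21, and culture age could pass for a lineage effect.

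If GMPs still give too few, scale up or try 10 to 20 ng/mL IL-4 with 20 ng/mL GM-CSF for both lineages, rechecking timing and identity. Failing that, compare monocyte-derived cells from each source and describe them as such. If you only need two colours of DCs, use MDPs from both reporters.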